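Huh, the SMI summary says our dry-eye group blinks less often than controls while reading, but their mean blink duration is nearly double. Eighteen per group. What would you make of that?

My first suspicion would be tracking loss being counted as blinks. Dry eye more often increases blink rate, and SMI's event detection essentially infers a blink from losing the pupil, apparently with no maximum duration. If the tracker is slow to find it again, blinks look longer, and closely spaced ones can merge. That would give you both findings at once. Narrowed lids, glasses or an unstable tear film could all make recovery worse in the dry-eye group. A high tracking ratio won't rule this out, because SMI doesn't count time labeled as blinking as lost.

The next possibility is that a few long events are pulling up the mean. With eighteen per group, two people with long dropouts or resting sore eyes could do it. Plot each person's rate and median duration against the percentage of raw samples with a positive pupil diameter and no blink label, separately for each eye, and look at the duration histograms. Most blinks last roughly 100 to 400 ms, so I'd inspect both pupil traces for anything over 500 ms and count long closures separately. Gaps lasting many seconds or affecting only one eye suggest tracking loss. Similar medians would suggest that the tail explains the doubling.

Incomplete blinks could also contribute to the lower rate. They are common in dry eye and may go uncounted when enough pupil stays visible.

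The quickest way to settle it is to score two or three minutes of eye video from about five people per group, including the extremes, ideally blind to group. Open eyes during a reported blink mean tracking loss, while lid dips without an event mean missed partial blinks. If you have no video, rerun a few people with a phone filming at 120 frames per second. Where tracking is at fault, adjust the camera angle for future sessions and use video scoring for the blink outcomes.

If the video agrees with the software, I'd take the pattern seriously, as people may be suppressing blinks to read and then closing longer for relief. Check that contact lens wear and time since eye drops are comparable, and report rate, median duration and percentage of time closed, using participants as the unit of analysis.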